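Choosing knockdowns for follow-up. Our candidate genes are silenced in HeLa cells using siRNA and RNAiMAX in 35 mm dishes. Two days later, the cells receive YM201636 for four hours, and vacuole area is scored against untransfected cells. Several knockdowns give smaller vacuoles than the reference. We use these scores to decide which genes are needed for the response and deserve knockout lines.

The knockdown dishes have contained transfection reagent, while the reference dishes have not. YM201636 can precipitate readily with such reagents, and a single aspiration leaves some behind. An apparently protective knockdown may therefore have received less dissolved inhibitor. Rescore the candidates as follows before making knockouts.

1. Include non-targeting siRNA, mock-transfected and untransfected cultures, and give every condition a vehicle partner. These separate gene effects from effects of the procedure.
2. Warm at least 8 mL of complete medium per dish to cover washing and treatment.
3. Prepare one batch of drug in medium that has never touched reagent, so that all dishes start with the same solution.
4. Aspirate, gently add about 2 mL of drug-free complete medium, rock, and aspirate again. **Perform at least three washes**, keeping the cells wet. This is the step that matters most, and a two-day wait has not been shown to replace it.
5. Wash all controls identically, so that handling cannot explain a difference.
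6. Add drug or vehicle, start the four-hour timer, and return the dishes to the incubator. Equal exposure keeps scores comparable.
7. Inspect for crystals or new particles after dosing and before imaging. The transfected vehicle dish shows what debris is present without drug.
8. Compare vacuole area in mock-transfected and untransfected cells. Merely finding vacuoles is insufficient, because 100 nM already has mild effects in HeLa cells over four hours.
9. If there is precipitate or the mock response is weaker, repeat with more washes before raising the dose. Extra drug does not remove the residue.
10. Advance genes whose knockdown still reduces vacuolation relative to washed non-targeting controls, ideally with independent siRNAs to guard against off-target effects.

The warning comes from a bench observation. Neither the fraction of drug lost nor the best number of washes is known, so keep steps 7 and 8 in every run.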